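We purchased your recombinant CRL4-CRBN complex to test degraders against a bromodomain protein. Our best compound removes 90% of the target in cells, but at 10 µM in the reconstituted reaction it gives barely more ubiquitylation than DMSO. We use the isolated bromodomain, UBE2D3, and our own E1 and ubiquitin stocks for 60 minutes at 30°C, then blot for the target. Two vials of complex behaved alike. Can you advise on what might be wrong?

My best bet is the hook effect: at 10 µM, the degrader can saturate CRBN and the bromodomain separately instead of bridging them. Titrate from 1 nM to 10 µM with about 100 nM complex and 200 nM target.

If that stays flat, check whether your complex is neddylated, and neddylate it if not. Also add 0.5 to 1 µM UBE2G1 alongside UBE2D3 to extend chains.

Run BRD4 with dBET6 in parallel if you can. If that works, your isolated domain may lack the necessary lysines or contacts, so try a longer construct. If it fails, test your E1 and ubiquitin by E2 charging on a non-reducing gel, and send us the lot number if charging is normal.

As a longer shot, if your ubiquitin is His6-tagged, run untagged alongside it, since the tag can suppress modification of one substrate even when a control substrate works.

Quantify loss of the unmodified band too, since antibodies can miss ubiquitylated forms.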